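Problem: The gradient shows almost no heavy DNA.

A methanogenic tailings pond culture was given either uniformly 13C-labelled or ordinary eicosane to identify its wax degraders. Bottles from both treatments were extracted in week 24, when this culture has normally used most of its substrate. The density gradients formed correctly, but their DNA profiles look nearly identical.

Harvesting on the customary date assumes equal progress, yet labelled cultures may trail by a month or two, although ordinary isotope effects are tiny. The limited evidence concerns hexadecane, so check your own bottles.

Remedy: Follow methane separately in each treatment, subtract the substrate-free background, and divide by the theoretical yield of 15.25 moles per mole of eicosane. Harvest each at the same fraction, allowing labelled bottles up to 48 weeks. Without monitoring, stop controls around weeks 22, 24 and 28 and labelled bottles around weeks 25, 34 and 41, then pair them by conversion measured at harvest.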